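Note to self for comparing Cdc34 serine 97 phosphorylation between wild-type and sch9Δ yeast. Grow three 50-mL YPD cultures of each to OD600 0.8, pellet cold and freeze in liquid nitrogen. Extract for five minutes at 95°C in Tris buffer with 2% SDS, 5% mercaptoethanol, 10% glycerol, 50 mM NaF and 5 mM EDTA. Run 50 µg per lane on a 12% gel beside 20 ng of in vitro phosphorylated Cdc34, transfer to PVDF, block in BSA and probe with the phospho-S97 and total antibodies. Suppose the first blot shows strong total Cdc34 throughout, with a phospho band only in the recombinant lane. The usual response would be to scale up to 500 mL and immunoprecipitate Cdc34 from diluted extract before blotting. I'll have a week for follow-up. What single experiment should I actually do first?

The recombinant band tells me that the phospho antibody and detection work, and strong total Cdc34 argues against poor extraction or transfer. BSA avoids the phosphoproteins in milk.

What has my cellular protein been through that the standard has not? It was harvested and then heated inside cells in SDS, whereas the standard joined at the gel. My control therefore says nothing about whether the signal survives preparation, and I cannot yet blame low abundance.

That identifies an untested step without predicting failure, and ordinarily I would trust hot SDS. This site is an exception that showed up only in experiments, and the data are still thin: hot SDS extraction can leave total Cdc34 visible with no phospho-S97 band, while glass-bead extracts show the band without enrichment. It need not apply to other sites, and it does not prove that heat removes the phosphate.

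I will first split one 50-mL wild-type culture and extract half as planned. I will break the other half with glass beads in about 300 µl of 8 M urea, in three one-minute rounds, and never heat it. Then I will blot 50 µg of each side by side for phospho and total Cdc34, with unphosphorylated recombinant protein as a specificity check. If only the bead extract gives a band, I will use that method for wild type and sch9Δ during the rest of the week. Enrichment can wait unless both are blank.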